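A cloudy well with a bare coverslip is what you can get by seeding the mouth bacterium Porphyromonas gingivalis heavily. Seed it thinly, and it builds a film that survives rinsing. Nobody knows why, and the evidence is slight.

Now consider attaching a small antibody to a lipid vesicle. A reducing agent frees one attachment site, but generous treatment probably opens an internal bond too. The protein collects several lipids, and you get less of the singly attached product.

The mechanisms needn't be related. In both, a necessary step gives less when pushed too far.

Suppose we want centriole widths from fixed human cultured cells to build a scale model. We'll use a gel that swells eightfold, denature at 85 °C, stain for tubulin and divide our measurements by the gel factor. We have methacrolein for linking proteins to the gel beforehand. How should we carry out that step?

You might allow hours, to be thorough. But preparatory treatments can keep altering a sample after their useful work is done. Anchoring time is our inoculum or our reduction, and what we want is a centriole that swells as much as its gel. Prolonged methacrolein holds it back, probably through overfixation, so our model would be too narrow.

No analogy will give you the timing, so write this down. Use 0.1% methacrolein at 37 °C for 7–10 minutes, separately from gelation. Centrioles come out about 15% smaller at 20 minutes and a third smaller at three hours, while three minutes is too brief. Remove the solution promptly and give two or three five-minute PBS washes. Then measure about 20 end-on tubulin rings of independently known diameter, and check that their expansion matches the gel's.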